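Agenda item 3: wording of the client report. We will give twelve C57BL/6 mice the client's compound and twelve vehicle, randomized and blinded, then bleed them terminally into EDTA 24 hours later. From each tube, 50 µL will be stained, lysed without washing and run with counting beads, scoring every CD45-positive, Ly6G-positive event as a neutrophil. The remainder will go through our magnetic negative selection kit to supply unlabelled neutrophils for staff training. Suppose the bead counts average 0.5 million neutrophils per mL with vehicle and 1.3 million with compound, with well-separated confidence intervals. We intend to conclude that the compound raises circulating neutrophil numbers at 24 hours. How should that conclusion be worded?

At 0.5 million cells per mL, a 50 µL aliquot contains 25,000 neutrophils, and at 1.3 million it contains 65,000. Acquiring even a tenth gives a cell-counting error of about 2% or less. Bead counting and pipetting might add several percent. The difference is 160%, far beyond those errors, and the vehicle value is plausible for this strain.

Selective cell loss could distort the comparison if the compound changed how neutrophils survived preparation. However, staining whole blood and lysing without washing leaves little opportunity for differential recovery. Magnetic selection could recover activated or immature cells unevenly, but it is applied only to the remaining blood. None of its output enters the count, so it has no bearing on the wording.

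Cell identity is also reasonably secure. Ly6G is highly selective for mouse neutrophils, unlike Gr-1 staining, which also detects Ly6C. Immature neutrophils can be dimmer, but missing them after mobilization would understate the increase. Because beads provide an absolute concentration, a fall in lymphocytes cannot create an apparent rise. Fluid loss would have to shrink blood volume by about 60% to explain the result, which is not credible.

Handling and bleeding time can shift neutrophil counts, but randomization, blinding and the vehicle group address those influences. Marrow and marginated pools are large enough to supply the extra cells, and slower clearance could contribute. Each would still be a real increase in circulating neutrophils, which is all the proposed conclusion asserts.

The conclusion can be stated confidently as intended: "The compound increased circulating neutrophil counts 24 hours after dosing in C57BL/6 mice, from a mean of 0.5 million per mL with vehicle to 1.3 million per mL, a 2.6-fold increase (CD45-positive, Ly6G-positive cells, bead-based whole-blood flow cytometry; twelve mice per group)." Give the confidence intervals beside the means.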